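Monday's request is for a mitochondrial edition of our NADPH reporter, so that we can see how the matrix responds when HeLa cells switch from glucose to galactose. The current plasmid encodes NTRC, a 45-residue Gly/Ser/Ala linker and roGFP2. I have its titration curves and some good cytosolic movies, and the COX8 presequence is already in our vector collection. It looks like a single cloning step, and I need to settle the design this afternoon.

If I just added COX8, I could end up labelling a cytosolic signal as mitochondrial. A 45-residue linker can stop this reporter accumulating in mitochondria, however good its titrations look. My lead design will be COX8, NTRC, a 30-residue Gly/Ser/Ala linker and roGFP2, which should localize and respond equally well to NADPH. I will make the 45-residue version beside it with the same presequence, before trying stronger presequences or different linker compositions. The evidence is narrow and the mechanism unknown, so I will check both against a mitochondrial marker.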